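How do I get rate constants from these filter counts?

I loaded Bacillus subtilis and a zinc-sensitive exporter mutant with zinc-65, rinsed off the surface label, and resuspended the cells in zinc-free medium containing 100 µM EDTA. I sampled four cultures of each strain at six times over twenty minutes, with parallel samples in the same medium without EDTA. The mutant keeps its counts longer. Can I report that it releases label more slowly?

Fit each culture's background-corrected counts to C(t) = C0 × exp(−kt), and compare k between the strains. Use the four cultures as replicates and report the difference with a confidence interval. If that supports a smaller k in the mutant, you can say that it releases label more slowly under these conditions.

With a sensitive mutant, slow label loss can mislead when the chase contains unlabeled zinc near the strain's inhibitory concentration. The incoming metal can then inhibit the cells or dilute their internal tracer. Your cells went into zinc-free medium with EDTA, so there is no added zinc to overload them, and you need no zinc dose series to interpret these curves.

For an initial rate, calculate k × C0 per unit of biomass. Check the fitted C0 against the measured starting counts, since a high intercept inflates that rate. Also give the fraction retained at twenty minutes, and plot the samples without EDTA alongside. These help readers distinguish slower release from a difference in how much label the strains initially held.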